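Killing the GABAergic neurons of either the bed nucleus of the stria terminalis (BNST) or the central amygdala makes mice epileptic. After bilateral ablation with virally delivered diphtheria toxin A in adult males, recurrent seizures affect a large minority by one month and essentially all by two months. More than a third die by four months. Both regions are almost entirely GABAergic, and nonselective ablation with this toxin also causes seizures, though on an uncertain timetable.

Any experiment that ablates these neurons, waits weeks and then measures behavior or physiology is at risk. The usual reading credits every change to the region's normal function, overlooking that you are comparing epileptic animals with healthy controls. The seizures are sporadic and occur particularly in new surroundings, such as a fresh cage. Apparent freezing or reduced exploration could therefore be a seizure or its aftermath. Twitching, clonus, falls and unexplained deaths should alert you.

The seizures require glutamatergic neurons of the posterior basolateral amygdala, and ablating those at the same time prevents both seizures and deaths. The likely explanation is that these cells lose feedback inhibition from the ablated region. Alternatively, they could simply relay seizures that start elsewhere.

Before interpreting behavior, film lesioned and control mice through a transfer to a new cage at your usual testing time and, if possible, again about two months after injection. Review unexplained deaths, and score the videos blind on the modified Racine scale: 1, facial movements; 2, head nodding; 3, unilateral forelimb clonus; 4, bilateral clonus with rearing; 5, falling; 6, death. Clean video lowers concern but cannot exclude subtle or infrequent seizures.

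If you find seizure signs or unexplained immobility, the first thing to try is synchronized video and EEG during the behavioral test itself, including the transfer, in a subset of each group. Frontal and parietal skull screws with a cerebellar reference, sampled at 1 kHz, detect these seizures. Align immobile bouts with the trace, looking for epileptiform discharges and for the high-amplitude bursts followed by flattening that mark generalized seizures. Analyze behavior with and without seizures and their recovery periods, bearing in mind that a remaining difference could still reflect chronic epilepsy.

Whether the risk extends to females, other species, other lesion methods, unilateral or partial lesions, or neuronal subtypes is uncertain, so run the same check there. Earlier testing and acute reversible inhibition are reasonable options for studying normal function, but use EEG there too, since neither can be assumed seizure-free.

Assess seizures before attributing a behavioral change to the region's normal role. If the animals seize, report the result as an effect of an ablation that also causes epilepsy.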